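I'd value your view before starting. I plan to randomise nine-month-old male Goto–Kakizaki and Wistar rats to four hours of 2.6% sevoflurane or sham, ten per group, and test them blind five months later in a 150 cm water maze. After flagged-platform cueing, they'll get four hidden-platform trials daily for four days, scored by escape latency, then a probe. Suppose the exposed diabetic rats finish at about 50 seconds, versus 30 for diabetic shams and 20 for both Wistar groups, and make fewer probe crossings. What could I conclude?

If I imagine this result misleading me, the first place I look is swimming, since latency and probe crossings both depend on speed. Diabetic neuropathy could slow fourteen-month-old Goto–Kakizaki rats, and might contribute to the 30 versus 20 seconds between sham groups. But the diabetic shams share that disease. To turn 30 seconds into 50 over the same path, one anaesthetic would have to cut speed by 40%, five months later, in diabetic animals only. That seems unlikely, and so large a deficit should show in the flagged-platform trials, as should seriously impaired vision. Swim speed and path length from the same recordings would settle it.

If cueing and both Wistar groups looked fine, what could still escape me? I come back to the four hours of exposure. Sevoflurane at 2.6% can depress breathing, blood pressure and temperature, and diabetic rats may tolerate that worse or develop disturbed glucose levels. Awake shams never experience this, and healthy Wistars could come through it unharmed. A lasting deficit this large would probably need substantial, sustained hypoxia or hypotension. I think that unlikely in warmed, oxygen-supplemented, monitored animals, but it cannot be reconstructed five months later. I would therefore record temperature, oxygenation, pressure and glucose during exposure, with blood gases in a few companion animals.

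With normal cued performance, I would conclude that this sevoflurane exposure produces a long-lasting impairment of spatial learning in diabetic Goto–Kakizaki rats, with no detectable effect in Wistars. The key comparison is the 20-second exposure penalty in one strain against none in the other, tested as a strain-by-exposure interaction. Fewer probe crossings support poorer memory for the location, although they cannot separate forgetting from never having learned it well. Diabetes is the likeliest source of the vulnerability, but the strains differ in other ways, and the experiment does not identify a mechanism.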